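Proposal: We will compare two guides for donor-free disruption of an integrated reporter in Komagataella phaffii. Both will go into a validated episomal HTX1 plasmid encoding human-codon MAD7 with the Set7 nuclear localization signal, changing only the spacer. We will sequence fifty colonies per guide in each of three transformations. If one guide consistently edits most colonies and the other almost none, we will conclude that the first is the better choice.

Review: Reusing a construct invites the question of whether its parts have been given new partners, since their past performance may then be no guide. MAD7 is sensitive to this in K. phaffii. Borrowing SV40 from Cas9 usually leaves it nearly ineffective, and even with Set7, a different human codon optimization can lower editing severalfold.

That trap requires an unproven pairing of gene and signal, and this proposal contains none. The validated pair is retained intact and is identical in both arms. A consistent difference would therefore belong to the guides, and large differences between MAD7 guides are common. The conclusion would be sound. Clone the two spacers, run the transformations as described, and keep the better guide.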